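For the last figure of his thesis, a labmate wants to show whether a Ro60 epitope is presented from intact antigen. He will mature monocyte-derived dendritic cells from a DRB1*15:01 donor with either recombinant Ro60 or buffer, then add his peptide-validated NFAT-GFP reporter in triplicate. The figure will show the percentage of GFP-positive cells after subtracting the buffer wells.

Subtracting the buffer wells is standard, but here it could erase a real response. A Ro60 reporter can be strongly activated by untreated dendritic cells, leaving little difference to plot even for a readily processed epitope.

It is tempting to credit the cells' endogenous Ro60. That remains a hypothesis, alongside a different peptide or an unshared donor HLA-DR molecule. The response is blocked by anti-HLA-DR, which cannot separate these explanations. He need not separate them, since the redesign is identical for each.

He should add that donor's monocytes or PBMCs and deliver Ro60 complexed with high-titer patient IgG, at 2 µg/mL protein and 20 µg/mL antibody. Every presenter needs buffer, unrelated-complex and Ro60-plus-healthy-IgG wells, with anti-HLA-DR or isotype at 10 µg/mL. He should plot the unsubtracted values.

Quiet buffer wells would let him use the dendritic cells as intended. If those wells are bright and blockable, he should keep the TCR, report the baseline without naming its source, and base the figure on whether loading gives a blockable rise on a quiet presenter.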